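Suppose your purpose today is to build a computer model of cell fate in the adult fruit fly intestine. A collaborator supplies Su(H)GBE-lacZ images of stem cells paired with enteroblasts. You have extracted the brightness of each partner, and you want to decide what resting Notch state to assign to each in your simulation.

You would be tempted to set the stem cell to zero, and you would be building a detection limit into your model. Stem cells have a little Notch activity, which that reporter misses. Ask for E(spl)mβ-lacZ guts, identify stem cells by Delta, and measure both partners against reporter-free background. Expect a dim stem cell beside a brilliant enteroblast. Then make sure Notch RNAi in adults extinguishes the dim signal. That justifies modelling low and high states, although this qualitative evidence cannot give you their numerical ratio.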